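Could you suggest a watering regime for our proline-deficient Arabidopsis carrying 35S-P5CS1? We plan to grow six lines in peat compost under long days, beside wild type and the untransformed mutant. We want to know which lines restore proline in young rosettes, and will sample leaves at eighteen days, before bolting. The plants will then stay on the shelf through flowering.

You are relying on an introduced activity that may not last the organism's whole life. That misleads when the activity ends before the outcome is determined, because an absent treatment then passes for an ineffective one.

With 35S-P5CS, expression and proline can fall around flowering, apparently through silencing. This undermines pollen rescue tests, which is why those call for 100 mM NaCl twice weekly from the onset of flowering, a treatment that can restore floral proline.

Your lines may well fade too, but your question concerns young rosettes, and those samples will already be in the freezer. Nothing that happens in the flowers can change them.

Use plain water, keep all the pots evenly moist, and harvest every genotype at the same time of day. Then compare each line's proline with the two controls as usual.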